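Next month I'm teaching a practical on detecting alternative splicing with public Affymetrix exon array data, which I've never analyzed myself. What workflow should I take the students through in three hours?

I'd use R with oligo and limma on two tissues from the Affymetrix Human Exon 1.0 ST tissue panel, such as cerebellum and heart in triplicate. The differences are large enough to find easily.

1. Spend 25 minutes introducing probesets, transcript clusters and the splicing index, which is the group difference in log2 exon minus log2 gene signal.

2. Allow 35 minutes to load CEL files, run RMA with target="probeset" and target="core", and inspect boxplots and PCA.

3. Take 30 minutes to filter. Keep core probesets with DABG p < 0.05 (from paCalls) in at least two replicates of either tissue, remove cross-hybridizers, and require gene expression in both.

4. After a 15 minute break, give 35 minutes to calculating the index, checking that it shows little trend against gene fold change, and running diffSplice at 5% FDR.

5. Use the last 40 minutes to plot candidates with plotSplice, check them in a genome browser, and discuss RT-PCR validation.

Run everything yourself beforehand, choosing one convincing cassette exon and one false positive caused by a large expression change. Preinstall pd.huex.1.0.st.v2 and save each stage as an RDS file, because downloads and memory are the likeliest holdups. On modest laptops, start from your own RMA output. Downloaded tables may pair PLIER exon values with IterPLIER gene values, which tend to change more, making expression differences look like splicing.

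If the students don't know R, the free Transcriptome Analysis Console covers similar ground through menus, though it needs Windows.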